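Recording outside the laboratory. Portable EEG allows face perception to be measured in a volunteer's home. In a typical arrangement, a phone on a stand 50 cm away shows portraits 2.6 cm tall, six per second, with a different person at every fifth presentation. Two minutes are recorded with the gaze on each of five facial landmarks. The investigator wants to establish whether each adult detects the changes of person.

The display should be chosen by visual angle. These portraits cover 3°, which depresses the identity response enough that only about one adult in seven can be expected to reach significance at every landmark. Crowding the features near the fovea does not evidently abolish fixation differences in return.

Use a screen that allows a face height of 0.117 times the viewing distance, here about 5.9 cm. This gives 6.7°, beyond which detection gains little. When only one landmark is practical, a tentative choice is just below the nasion. Confirm detection rates on the portable equipment itself.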